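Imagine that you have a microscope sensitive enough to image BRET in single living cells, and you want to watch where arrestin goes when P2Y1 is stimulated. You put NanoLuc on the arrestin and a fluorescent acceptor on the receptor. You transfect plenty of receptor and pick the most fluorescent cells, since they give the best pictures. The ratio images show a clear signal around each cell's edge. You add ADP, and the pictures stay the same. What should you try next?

Try dimmer cells, and make them by using far less receptor DNA. Some P2Y1 molecules switch on by themselves. Pack in enough of them and they collect the arrestin before you touch the pipette. By choosing the brightest cells, you chose those least likely to have any left to recruit.

So keep arrestin DNA at the lowest amount you can image reliably. Run receptor-to-arrestin plasmid ratios from ten to one down to one to a hundred, filling in with empty vector. Yes, you need that whole range, because halving may change nothing.

Now divide the acceptor image by the donor image, and compare vehicle, 10 µM ADP and 10 µM MRS2500 at fifteen minutes. MRS2500 is an inverse agonist, so overloaded cells should lose signal with it while ignoring ADP. As receptor falls, expect a lower resting ratio and a growing ADP response. Check that donor brightness holds steady, then choose the level with the strongest repeatable rise. The evidence here rests on one cell line, so redo the series whenever you change cells or tags.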